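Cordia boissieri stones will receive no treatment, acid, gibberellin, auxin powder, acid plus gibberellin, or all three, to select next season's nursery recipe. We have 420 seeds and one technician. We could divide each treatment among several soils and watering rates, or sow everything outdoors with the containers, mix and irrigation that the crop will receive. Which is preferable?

The second option judges every candidate at one setting, which can handicap those suited to another, much as one shared training format can penalize a particular gene-finding program. With this seed, closed dishes promote gibberellin alone over a combination that does better in draining soil.

To mislead a grower, though, the test setting must differ from the working one. Here they are the same, so whatever it favors will also be favored in production. Extra soils would only thin the replication. Use the single setting.

1. Assign 70 seeds to each treatment and randomize container positions.
2. Water normally and count for at least two months.
3. Compare live seedlings per seed sown with a binomial model, and adopt the best treatment.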